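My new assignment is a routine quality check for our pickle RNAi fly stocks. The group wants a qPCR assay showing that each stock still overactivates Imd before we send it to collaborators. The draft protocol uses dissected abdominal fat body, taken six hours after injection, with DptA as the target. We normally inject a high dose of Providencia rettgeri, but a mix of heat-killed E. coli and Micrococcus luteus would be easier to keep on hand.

As drafted, this assay could reject perfectly good stocks. Six hours into a strong P. rettgeri infection, Diptericins can be blind to Pickle loss that Attacin D exposes. My first change is therefore to score AttD.

I can't simply carry that choice over to the dead bacteria. AttD relies on Imd alone with P. rettgeri, but on Imd plus Toll with that mixture. Since Pickle represses only what Relish drives by itself, the convenient stimulus could erase the difference I need. I'll keep the live challenge. Any replacement must induce my target in spätzle mutants and fail to induce it in Relish mutants.

Each run will include unchallenged flies of both genotypes. I'll normalize to a reference gene and calculate 2^(−ΔΔCt), with infected control fat body set to one.

Findings vary among laboratories, and I can't assume they extend to dissected tissue or partial knockdown. I'll pilot the assay on a known derepressed mutant, such as pirk. If AttD shows no excess there, I'll lower the dose or change targets.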